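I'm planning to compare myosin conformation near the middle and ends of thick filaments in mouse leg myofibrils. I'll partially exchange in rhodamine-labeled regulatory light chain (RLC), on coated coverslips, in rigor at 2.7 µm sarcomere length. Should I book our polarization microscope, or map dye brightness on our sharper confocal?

**Best answer**

You're sending a large probe into unevenly packed material, where signal can reflect penetration. Gold-tagged antibodies have this trouble in kidney matrix, labeling it sparsely, probably because they fit poorly through it.

Your equivalent of that matrix is the filament overlap. The ends could take up less RLC, and you'd mistake their dimness for another conformation.

In rabbit psoas, rigor exchange can favor the central P-zone outside overlap, apparently because access counts for more than cross-bridge strain. Results aren't consistent between labs, and myofibrils may differ, so check by fitting uniform and zonal densities with your measured blur. Book the polarization microscope, record all four parallel and perpendicular excitation and emission pairings, and compare zones by intensity-normalized orientation.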